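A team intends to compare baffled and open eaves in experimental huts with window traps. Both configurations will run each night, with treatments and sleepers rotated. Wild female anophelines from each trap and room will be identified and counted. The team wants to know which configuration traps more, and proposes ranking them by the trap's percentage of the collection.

**1. If baffles left the trap count unchanged but cut the room count from twice the trap count to equal it, what would the ranking suggest?**

It would favour baffles, as trap/(trap + room) would go from a third to a half with nothing extra caught. In practice, baffles can raise this share by around 20 points without a detectable catch increase. The outcome varies from lab to lab, so the team should inspect its own counts.

**2. Would that pattern prove that baffles keep mosquitoes out?**

No. They might simply restrict entry, or send a greater fraction of entrants into the trap while lower entry or noise hides the gain. Distinguishing these requires entry and exit measurements.

**3. How should the team choose?**

It should tabulate trap, room and total counts per hut-night by species, then estimate baffled-to-open ratios adjusted for hut, sleeper and date. A trap confidence interval spanning one shows no demonstrated gain, though it may not exclude a worthwhile one. The team should pick baffles for capture only if that interval sits entirely above one.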